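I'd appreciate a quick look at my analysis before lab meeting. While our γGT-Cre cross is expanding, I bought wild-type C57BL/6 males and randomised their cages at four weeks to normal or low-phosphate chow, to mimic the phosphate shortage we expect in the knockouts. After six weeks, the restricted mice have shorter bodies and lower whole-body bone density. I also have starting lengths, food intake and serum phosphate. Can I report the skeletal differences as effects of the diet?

Yes, you can. Those readouts need extra care in γGT-Cre knockouts, where the spine may recombine despite a negative femur and vertebral malformations could mimic a renal effect. Your purchased mice are wild type and were randomised, so no spinal excision test is needed. Compare diets with cage as the experimental unit, adjust final length for starting length, and give the length and density differences with confidence intervals. Show serum phosphate and food intake alongside them, since reduced appetite may be part of how the diet acts.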